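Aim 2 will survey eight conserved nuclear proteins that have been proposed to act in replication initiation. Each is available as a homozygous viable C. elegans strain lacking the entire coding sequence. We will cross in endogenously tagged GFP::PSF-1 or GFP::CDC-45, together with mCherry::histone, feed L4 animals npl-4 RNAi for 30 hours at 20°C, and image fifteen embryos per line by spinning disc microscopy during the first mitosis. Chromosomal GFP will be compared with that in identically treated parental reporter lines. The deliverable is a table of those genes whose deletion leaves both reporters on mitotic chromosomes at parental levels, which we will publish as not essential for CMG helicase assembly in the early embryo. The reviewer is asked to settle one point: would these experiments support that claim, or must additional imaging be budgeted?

CMG normally assembles in S phase and is removed before metaphase, so we should first ask why a mitotic image tells us about assembly. Depleting NPL-4 blocks its extraction by CDC-48, leaving assembled helicases on condensed chromosomes. PSF-1 and CDC-45 are retained there as parts of that complex, so seeing both is good evidence that CMG was built.

We are borrowing an assay of helicase removal, however, and accumulated signal need not track assembly rate. A mutant that assembles CMG slowly could still reach parental levels by mitosis. That would undermine a claim that the protein plays no role, but our claim is only that it is not essential, and slow assembly is still assembly. The same reasoning covers a protein whose loss is masked by a redundant partner.

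Could maternal protein hide a requirement? That often happens in the first division when mutants come from heterozygous mothers. Here the strains are homozygous viable, so the mothers lack the gene too. Removing the entire coding sequence also excludes residual activity from a truncated product. Indeed, viability already argues that these embryos can make CMG, since they could not replicate their DNA without it.

What if the RNAi works poorly? We would lose chromosomal signal, which would be obvious in the identically treated parental lines, while failure in one mutant would keep that gene out of the table rather than wrongly put it in. Fifteen embryos might miss a modest reduction, but losing an essential factor should reduce the signal to near background, a difference that sample can readily show.

Imaging S phase would tell us about kinetics, which this aim does not claim to address. We can tell the panel with high confidence that the experiments support the claim as worded, and that no additional imaging needs to be budgeted.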